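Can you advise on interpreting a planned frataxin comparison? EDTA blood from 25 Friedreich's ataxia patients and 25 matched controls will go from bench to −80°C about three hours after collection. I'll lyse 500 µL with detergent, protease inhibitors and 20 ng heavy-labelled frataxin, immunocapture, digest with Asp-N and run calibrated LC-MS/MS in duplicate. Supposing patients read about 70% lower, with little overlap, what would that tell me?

The three-hour wait deserves a look, because your heavy standard cannot correct losses that precede its addition. During that time, though, frataxin is a compact protein inside largely intact cells, where turnover takes many hours to days. To create a 70% deficit, it would need a half-life of roughly 1.7 hours in patient blood while remaining stable in controls. Equal fractional losses would leave the ratio unchanged, and most patients make the normal protein, just less of it. With matched handling, degradation is not a credible explanation.

Assay capacity also looks comfortable. At rough blood concentrations of a few to a few tens of ng/mL, each sample contributes about 1–15 ng alongside your 20 ng spike. A microgram of antibody can theoretically bind roughly 200 ng, and incomplete capture should affect light and heavy protein alike.

Cell composition matters somewhat, because red cells carry isoform E, while mature mitochondrial frataxin comes mainly from platelets and white cells. Plausible group differences in counts of roughly 10–20% could shift individual values but could not produce a threefold gap. Record blood counts and state which form your peptides measure.

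You could conclude that patients really have about 30% of the control blood frataxin level, consistent with reduced FXN expression, and that the assay separates these groups well. That supports its use as a blood biomarker, although it would not by itself establish levels in heart or nervous tissue, or how well it distinguishes patients from carriers.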